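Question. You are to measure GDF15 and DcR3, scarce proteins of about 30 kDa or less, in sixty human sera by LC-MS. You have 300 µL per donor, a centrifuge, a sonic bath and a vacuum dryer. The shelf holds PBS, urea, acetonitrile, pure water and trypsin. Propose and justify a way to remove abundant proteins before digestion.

Model answer. Depletion decides what is admitted to the measurement. Whenever an entry rule also excludes the things being counted, totals read low. Inpatient records understate heart attack mortality in this way when deaths shortly after arrival are billed as outpatient visits.

With acetonitrile precipitation, the entry rule is solubility. Targets that fall with albumin go unrecorded, and donors appear to have less than they do.

The conditions that avoid this are known only empirically, from limited evidence. With water as diluent, 60% acetonitrile precipitates abundant proteins while small targets remain soluble. PBS makes targets precipitate at lower percentages and abolishes that window, and retreating to 50% leaves more albumin. Urea may keep albumin dissolved, and acetonitrile already provides partial denaturation.

I would combine 100 µL of serum, 100 µL of water and 300 µL of acetonitrile, sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes, and dry the supernatant. Before processing all sixty, I would immunoblot both fractions of a pilot for each target.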